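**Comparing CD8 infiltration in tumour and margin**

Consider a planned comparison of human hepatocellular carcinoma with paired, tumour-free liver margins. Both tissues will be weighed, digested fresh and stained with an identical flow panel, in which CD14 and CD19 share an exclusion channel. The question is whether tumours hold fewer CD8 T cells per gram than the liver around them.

Excluding CD14 affects these two tissues unequally. Some true CD8 T cells carry the marker, and they are more frequent in hepatocellular carcinoma than in adjacent liver. Identical gating can therefore exaggerate a tumour's apparent CD8 deficit, while also stripping strong cytokine producers from the margin.

Acquire CD14 as a separate parameter, and identify live CD3+CD8+ cells using lymphocyte scatter and stringent doublet exclusion. Because frequencies differ across patients and laboratories, check the CD14-positive fraction in several local pairs. Calculate infiltration at both sites from all single CD8 T cells, whatever their CD14 staining.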